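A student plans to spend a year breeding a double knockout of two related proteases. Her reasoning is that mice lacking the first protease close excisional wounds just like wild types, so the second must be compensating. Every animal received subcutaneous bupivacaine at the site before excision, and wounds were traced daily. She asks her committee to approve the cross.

**1. Do her curves justify the cross?**

They do not yet justify it, because the single knockout may already have a defect. Bupivacaine can hold back closure for days after numbness ends, erasing the lead that wild types would have had. Identical dosing, extra mice and a normal closure day cannot exclude this.

**2. What should she do first?**

She should randomise each genotype to saline or bupivacaine in one experiment, giving all arms alternative pain relief agreed with veterinary staff. With f(t) as wound area divided by starting area, each mouse's early score is the sum of [f(t) + f(t+1)]/2 for t = 0 to 4. She then estimates (knockout − wild type) with saline minus (knockout − wild type) with drug, and its confidence interval.

**3. Which outcome would change her plan?**

If the drug slows wild types and shrinks the genotype gap, it was masking a defect, and her argument for compensation loses its basis. Evidence for masking is narrow and differs between laboratories, so she must test it in her own colony.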